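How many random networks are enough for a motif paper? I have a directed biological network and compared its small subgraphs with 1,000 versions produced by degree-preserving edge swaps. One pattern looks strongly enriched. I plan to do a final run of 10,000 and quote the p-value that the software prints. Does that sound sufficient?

Making one run longer is the usual instinct, but consecutive swapped networks can resemble each other so closely that 10,000 still give unrepeatable significance. Use four or more runs with different seeds. Compare their count histograms, averages, spreads and conclusions. Where these conflict, swap more before and between samples, and declare the result unresolved if the conflict remains.

Decide beforehand, too, whether you mean the pattern's count or its fraction of all connected subgraphs of that size. Many programs test the fraction, and the two can give opposite answers, so calculate both.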